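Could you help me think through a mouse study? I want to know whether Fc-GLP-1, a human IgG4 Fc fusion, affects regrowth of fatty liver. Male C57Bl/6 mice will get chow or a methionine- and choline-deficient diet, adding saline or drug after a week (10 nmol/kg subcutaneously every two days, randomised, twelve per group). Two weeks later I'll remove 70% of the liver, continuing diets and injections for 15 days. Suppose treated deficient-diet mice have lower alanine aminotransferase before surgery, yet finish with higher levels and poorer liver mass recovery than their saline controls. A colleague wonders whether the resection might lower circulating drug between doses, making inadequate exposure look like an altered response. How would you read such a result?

Let's start with what surgery does to the drug. The liver contributes to both Fc salvage and clearance, and bleeding and fluid shifts could lower concentrations, so exposure may change. But we keep dosing every two days, and lower exposure should move treated mice towards their saline controls. Even complete loss would not readily make them worse. We would need a withdrawal rebound lasting to day 15, which is unlikely with continued injections. The human Fc could also provoke antibodies that speed clearance, but that again mainly erases an effect, and IgG4 has weak effector activity.

Now we ask what else each treatment does. Injections, anaesthesia and resection are shared between arms, and the chow groups show whether the preparation harms a healthy regenerating liver. GLP-1 activity, however, also suppresses eating, while this diet already causes substantial weight loss. Extra undernutrition after surgery could plausibly be large enough to slow regrowth. That would still be an effect of treatment, but we would need pair-fed controls to call it independent of intake.

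Then we look at the weighing. Liver mass includes fat, glycogen and water, so a drug that clears fat could give a lighter liver without fewer hepatocytes. That could explain part of the mass gap, but it would not explain higher alanine aminotransferase. We can separate these contributions with liver triglyceride, total DNA and histology, reporting both absolute mass and mass relative to body weight.

We should therefore read this as a real reversal: Fc-GLP-1 lowers a marker of injury before surgery, but worsens injury and mass recovery when continued through resection in deficient-diet mice. Inadequate exposure is a poor explanation, and trough drug levels would be a supporting check only. The result would not establish direct inhibition of hepatocyte division, or that the same happens in obesity-associated fatty liver.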